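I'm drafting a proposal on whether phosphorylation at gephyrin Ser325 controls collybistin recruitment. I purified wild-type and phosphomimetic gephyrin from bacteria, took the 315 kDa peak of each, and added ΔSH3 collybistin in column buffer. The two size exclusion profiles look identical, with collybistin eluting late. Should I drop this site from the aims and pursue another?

Profiles like these arise when purification selects gephyrin trimers, which cannot retain even ΔSH3 collybistin on a column without lipid. Your wild type had no assembly to lose, so keep the aim. Recover each variant's higher oligomers near 1.2 MDa, and test both pools with and without brain lipids dissolved in dodecyl maltoside. Use about 17 µM of each component, with 30 minutes on ice before spinning and loading. Include single-protein lipid controls. Wild type should form a void complex given higher oligomers or lipid, and most with both. Expect the phosphomimetic to fail throughout.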